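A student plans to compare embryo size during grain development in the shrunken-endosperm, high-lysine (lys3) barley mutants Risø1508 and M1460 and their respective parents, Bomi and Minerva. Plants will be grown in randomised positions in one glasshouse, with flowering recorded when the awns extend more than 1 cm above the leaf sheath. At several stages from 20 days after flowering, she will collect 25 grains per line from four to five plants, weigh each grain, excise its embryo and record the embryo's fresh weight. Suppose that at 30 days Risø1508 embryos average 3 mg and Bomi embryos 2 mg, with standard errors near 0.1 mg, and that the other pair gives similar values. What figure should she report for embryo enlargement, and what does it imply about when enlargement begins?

Weighing works as a measure of size when an organ comes away cleanly and has a similar composition in the groups compared, so I need to ask whether these embryos qualify. By 30 days a barley embryo is a firm, discrete structure. A shrunken endosperm might change how it separates, but adhering tissue would have to add half a normal embryo's weight, consistently, to explain the gap. I'd expect that to be obvious during dissection.

I take hydration more seriously, because starch-poor grains can be wetter. If I assume roughly 60% water, a 2 mg parental embryo holds 0.8 mg of dry matter and 1.2 mg of water. A 3 mg embryo with no extra dry matter would need 2.2 mg of water, nearly twice as much per unit of tissue. A difference of a few percentage points seems plausible, but a jump from 60% to 73% in both mutants at the same age seems much less so. Hydration could make the dry-weight ratio somewhat different, but I doubt it would erase the enlargement.

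I would report that mutant embryos are about 50% heavier by fresh weight at 30 days: a ratio of 1.5 with a standard error near 0.09, or a difference of 1.0 ± 0.14 mg. Agreement between the two pairs supports attributing this to lys3. Enlargement therefore begins during grain development, before day 30. Her earlier samples can narrow the timing, although if the gap is already present at day 20, she can say only that it began before then.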